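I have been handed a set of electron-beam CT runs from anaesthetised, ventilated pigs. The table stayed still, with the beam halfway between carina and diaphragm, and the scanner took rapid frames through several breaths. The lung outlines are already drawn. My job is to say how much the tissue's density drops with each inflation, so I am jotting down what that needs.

Subtracting frames compares different tissue, whatever the scanner, because inflation pushes lung tailwards. Here pig lung gets denser towards the hila, by roughly 3 HU/mm, so denser tissue arrives and hides part of the drop.

I need the cranial density gradient g from simultaneous adjacent slices during ventilation, and caudal displacement d from registered volume scans. Then tissue change = (inspiration − expiration) − g × d. Failing those, I'll call my fixed-plane drop probably conservative.

Other labs' findings are mixed and the correction is unvalidated, so I should check our own gradient first.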